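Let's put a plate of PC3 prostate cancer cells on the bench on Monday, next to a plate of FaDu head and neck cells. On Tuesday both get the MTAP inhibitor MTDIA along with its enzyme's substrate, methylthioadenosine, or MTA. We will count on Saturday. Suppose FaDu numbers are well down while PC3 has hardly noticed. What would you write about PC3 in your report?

Write "resistant" and you have mislabeled a sensitive line. With added MTA, PC3 looks unaffected at four to six days, yet responds to nanomolar MTDIA by day 12. FaDu simply responds sooner. It vouches for your drug, but cannot tell you that PC3 has had enough time. So run vehicle, 100 nM MTDIA, 20 µM MTA and both together. Refresh them every 48 hours, and count and replate every four days. On day 12, expect clearly fewer cells with both than with MTA alone, and report PC3 as responsive on that basis.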